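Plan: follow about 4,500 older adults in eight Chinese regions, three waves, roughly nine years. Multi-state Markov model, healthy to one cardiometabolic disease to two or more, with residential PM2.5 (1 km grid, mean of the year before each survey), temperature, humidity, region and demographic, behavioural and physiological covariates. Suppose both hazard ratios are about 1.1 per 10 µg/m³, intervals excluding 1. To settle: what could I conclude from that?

I first ask what the exposure assignment does besides measuring pollution. A 1 km annual mean blurs personal exposure, which is more likely to weaken an association than create one. It also carries calendar time, especially once region is adjusted for. To manufacture these ratios, diagnoses would have to track pollution across waves, yet Chinese PM2.5 fell after about 2013 while detection generally improved. If follow-up covers that period, the bias probably runs downward.

Next, three surveys select for survivors, and the model lists no death state. That matters for absolute risks, but inflating these ratios would require preferential loss of exposed people who stayed well. Losing exposed, sick people seems likelier.

Finally, the physiological covariates do more than control confounding. Blood pressure and glucose may mediate the effect, so adjusting for them probably trims the estimate.

I could conclude that, among those followed, each 10 µg/m³ higher residential PM2.5 is associated with a roughly 10% higher adjusted rate of both developing a first cardiometabolic disease and progressing to multimorbidity. That is consistent with harm at both stages. It would not establish causation, since modest residual confounding could produce ratios this size, or show that the two effects are equal.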